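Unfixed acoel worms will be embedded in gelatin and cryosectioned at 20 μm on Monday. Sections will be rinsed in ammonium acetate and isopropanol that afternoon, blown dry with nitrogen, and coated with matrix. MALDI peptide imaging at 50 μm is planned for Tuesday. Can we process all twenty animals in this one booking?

This schedule commits every specimen to evaporative drying, although the material is soft and unsupported by fixation. Surface tension in emptying pores can rupture such solids. It is the probable reason that rinsed planarian sections crack under nitrogen or in a desiccator, spoiling even 50 μm maps. Acoels may do likewise, leaving you twenty distorted specimens. Supercritical drying minimizes the cracking in planarians while retaining localized neuropeptides, so test it first.

1. Photograph and rinse adjacent spare sections, and dry half with nitrogen.
2. Transfer the rest, wet with isopropanol, to a critical point dryer, keeping them submerged.
3. Fill slowly with liquid CO₂, purge for 4 min, hold above 1200 psi and 31 °C for 4 min, and vent slowly while warm.
4. Compare cracks, peptide intensity and signal outside the tissue.
5. If supercritical drying does better, schedule batches around the dryer's capacity.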